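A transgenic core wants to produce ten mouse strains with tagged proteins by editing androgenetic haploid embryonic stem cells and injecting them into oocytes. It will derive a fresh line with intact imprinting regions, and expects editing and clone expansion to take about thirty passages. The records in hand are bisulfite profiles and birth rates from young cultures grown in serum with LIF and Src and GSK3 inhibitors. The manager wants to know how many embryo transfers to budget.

Transfers depend on birth rate, which depends on H19 and IG-DMR methylation at injection. That methylation gradually erodes in serum despite these inhibitors, so young cultures give optimistic forecasts. Yet outgrowths started without serum fail to passage. It follows that serum must be present briefly.

Keep feeders, LIF, 1.5 µM CGP77675 and 3 µM CHIR99021 from blastocyst plating onward. Use 15% serum through the first one or two passages, then switch permanently to serum-free N2B27. Confirm both imprints in each edited clone, and divide the pups needed by that clone's pilot yield per transfer.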